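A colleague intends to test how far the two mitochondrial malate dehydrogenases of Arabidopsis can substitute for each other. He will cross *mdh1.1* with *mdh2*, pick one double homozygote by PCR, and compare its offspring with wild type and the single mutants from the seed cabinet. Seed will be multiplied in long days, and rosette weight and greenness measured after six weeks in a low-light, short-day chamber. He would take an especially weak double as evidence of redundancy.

The detail that stands out is that his single and double mutants get *mdh1.1* through separate lineages. This allele is the one known example of relatives differing by an adjacent inverted duplication of approximately 140 kb. Neither his PCR nor his long-day propagation would expose it. In chambers like his, it is associated with small, pale rosettes, just what he would call redundancy.

He should first inspect individual parental plants beside wild type at day 40, continuing regardless of their appearance. Above all, he should sequence each compared line with long reads, reconstruct the locus, and examine coverage on both flanks. He should then test *mdh1.2 mdh2* in the same chamber.

Is this guaranteed to find the reason for poor growth? It is not. Finding a duplication doesn't prove that it causes the defect, and switching alleles changes other background DNA too. It does test whether his comparison is sound. He should conclude redundancy only with matching flanks, no extra rearrangement, and a defect reproduced with *mdh1.2*. Short of that, he should reselect or rebuild.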